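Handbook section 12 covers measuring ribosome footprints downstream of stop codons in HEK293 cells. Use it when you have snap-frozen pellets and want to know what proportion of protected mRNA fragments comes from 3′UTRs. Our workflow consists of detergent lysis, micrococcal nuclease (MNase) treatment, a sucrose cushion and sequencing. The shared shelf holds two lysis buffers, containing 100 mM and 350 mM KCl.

Choosing the 350 mM buffer as a stringent wash, then calling the surviving reads translation, gives an unsupported conclusion. These footprints resist salt and are vulnerable to digestion, so that buffer usually increases their share.

1. To retain them, start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units of MNase for 40–60 minutes at room temperature. Lower salt or heavier digestion depletes them.
2. Titrate MNase on split lysate in both buffers. Evidence is sparse and other groups report mixed outcomes, so confirm the effect here.
3. Match digestion using gradients, fragment lengths and the 18S rRNA read share, because salt may slow the enzyme. If matching erases the difference, enzyme activity probably caused it.
4. Report 3′UTR reads / all mRNA reads alongside salt, dose, time and detergent, since each can shift the value.
5. Look for short fragments fading gradually past downstream stops, because that argues against readthrough.
6. Prepare a separate digest for reading frames, because high-salt MNase resolves them poorly.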